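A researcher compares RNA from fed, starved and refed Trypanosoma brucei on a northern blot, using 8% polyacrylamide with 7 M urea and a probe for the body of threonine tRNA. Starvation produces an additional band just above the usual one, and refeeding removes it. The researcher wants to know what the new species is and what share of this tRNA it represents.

Such a pattern arises when starvation removes the 3′ CCA tail and refeeding restores intact tRNA. On this gel, tailless tRNA-Thr migrates more slowly despite being three nucleotides shorter.

**Question 1. Why is it unsafe to call the new band a longer precursor?**

Closely spaced tRNA bands need not run in order of length. Residual folding may explain this, although the cause is unproven. A precursor should bind leader or trailer probes, while a shift due to charging should vanish in mild alkali.

**Question 2. What would identify the band?**

Deacylate the RNA, then ligate an adapter with a splint that pairs with the complete tail. Intact tRNA shifts, and trimmed tRNA stays put. Accept the result if tailless sequencing reads also rise and fall with the band. Another tRNA or gel would need its own test.

**Question 3. How is its share calculated?**

Once the upper band is confirmed as trimmed, use upper / (upper + lower). Leave out the 3′ half near 37 nucleotides, which is a separate cleavage product.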